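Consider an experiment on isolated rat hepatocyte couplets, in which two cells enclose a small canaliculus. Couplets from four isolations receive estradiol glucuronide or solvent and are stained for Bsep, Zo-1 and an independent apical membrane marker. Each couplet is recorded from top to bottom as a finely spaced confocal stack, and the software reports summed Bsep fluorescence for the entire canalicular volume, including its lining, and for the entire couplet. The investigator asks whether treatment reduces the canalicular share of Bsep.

Canalicular fractions can mislead when they come from a line across one thin optical slice. Such a slice may happen to contain either lumen or microvilli, which is the likely reason that narrow windows on the junction peaks, divided by nearby cytoplasm, work better for those data.

Here the sums cover the whole canaliculus. Every microvillus contributes, whichever plane it occupies, and open lumen adds essentially nothing after background subtraction. The ordinary fraction therefore answers the question.

Define the canalicular volume from the independent marker, using one rule for all samples, so that fading Bsep cannot shrink its own measuring region. Subtract background, exclude saturated stacks, and calculate **canalicular Bsep divided by whole-couplet Bsep**. Average the couplets for each condition within each isolation, then compare treatment with solvent across the four pairs.

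A reduced fraction supports redistribution into the cells. As in any confocal measurement, keep acquisition settings constant, check for fading with depth, and remember that vesicles immediately beneath the membrane cannot be resolved from it.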